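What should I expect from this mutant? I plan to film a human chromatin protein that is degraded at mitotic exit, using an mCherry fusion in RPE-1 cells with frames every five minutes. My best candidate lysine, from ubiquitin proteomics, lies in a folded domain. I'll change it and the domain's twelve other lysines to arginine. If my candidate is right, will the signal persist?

Best answer: It may, but you are predicting the behaviour of thirteen changes from that of one. Effects needn't add up, and a side effect of the extra changes can overwhelm the one being sought. Your other twelve substitutions could, for instance, open a different route to degradation. The signal would fall and you would reject a correct candidate.

A plant linker histone shows this pattern: a block mutant can disappear on time although one of its substitutions alone stabilizes it. Nobody knows exactly why, or how often other proteins do it.

So a negative block won't exclude your site or its domain. Make the candidate as a single mutant and film it alongside, comparing both with wild-type brightness before mitosis. If the single persists while the block disappears, the block was masking it.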